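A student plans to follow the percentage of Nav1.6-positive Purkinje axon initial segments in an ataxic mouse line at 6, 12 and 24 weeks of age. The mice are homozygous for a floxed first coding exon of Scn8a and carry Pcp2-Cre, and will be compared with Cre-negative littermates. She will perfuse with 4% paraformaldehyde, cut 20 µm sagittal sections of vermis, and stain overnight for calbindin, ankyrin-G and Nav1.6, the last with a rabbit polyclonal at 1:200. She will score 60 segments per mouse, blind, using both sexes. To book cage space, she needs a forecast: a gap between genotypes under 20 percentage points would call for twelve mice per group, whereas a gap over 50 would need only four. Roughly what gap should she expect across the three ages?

Controls should be nearly all positive, since Nav1.6 is the main sodium channel of the mature Purkinje initial segment, and losing the first coding exon from both alleles should stop its production. If controls score a typical 95%, your gap falls below 50 points only if more than 45% of mutant segments still stain. What could leave that many?

Cells escaping Cre are unlikely to. The usual Pcp2 drivers start around the first postnatal week and reach most vermal Purkinje cells by two to three weeks. Assuming 5 to 15% escape, you still have a gap of 80 to 90 points.

Leftover protein comes closer, because anchored channels turn over slowly. By six weeks, most cells will have had about four weeks to lose them. If a quarter of normal intensity still scores positive, a fully stocked segment would need a half-life of about two weeks to remain visible. That is conceivable, but deletion begins while segments are still acquiring Nav1.6, so they should start well short of adult levels. The ataxia also suggests substantial loss, though it doesn't date it. Faint staining is therefore a modest risk at six weeks and a small one later.

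Could negative cells drop out of your count? Ankyrin-G clusters without Nav1.6, so their segments should remain identifiable. With 10% escapers, nearly 90% of deleted cells would have to die before escapers made up 45% of survivors, far more than I would expect by 24 weeks.

The stain itself could narrow the gap, but fixation would have to hide nearly half the control segments, or cross-reactivity light up a similar share of mutant ones. Nothing here points to either, although sodium channel staining is sensitive enough to fixation that I would keep the postfix short.

Expect a gap of roughly 80 to 90 points at all three ages, possibly somewhat smaller at six weeks. I am confident it will exceed 50, so book four mice per genotype at each age.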